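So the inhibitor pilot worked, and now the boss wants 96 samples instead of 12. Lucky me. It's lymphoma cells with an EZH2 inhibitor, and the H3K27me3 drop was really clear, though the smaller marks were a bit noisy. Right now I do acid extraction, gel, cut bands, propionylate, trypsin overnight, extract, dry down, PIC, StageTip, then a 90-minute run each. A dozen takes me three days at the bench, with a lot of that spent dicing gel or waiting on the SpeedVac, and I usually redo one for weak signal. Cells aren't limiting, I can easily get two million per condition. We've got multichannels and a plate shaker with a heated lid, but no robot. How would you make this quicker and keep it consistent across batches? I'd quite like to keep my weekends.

Drop the gel and derivatize in solution in a 96-well plate. Two million cells give ample histone, and gel recovery is probably behind your weak samples.

Freeze pellets as you harvest. Isolate nuclei, acid extract and TCA precipitate in sets of 24, with treatments balanced across sets. Plate 5 µg per well in 20 µL of 100 mM triethylammonium bicarbonate, checking for pH 8 to 8.5.

Add 2 µL of 1% propionic anhydride in water for two minutes, making it fresh for each column because it hydrolyzes quickly. Quench with 2 µL of 80 mM hydroxylamine for 20 minutes, then digest overnight with 0.2 µg trypsin at 37 °C under the heated lid. Add 6 µL of 1% PIC in acetonitrile for an hour, acidify, dilute below 5% acetonitrile and desalt on a C18 plate. That leaves one dry-down.

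First compare six pilot extracts with their gel results, adding a second propionylation round if labeling is incomplete. Then run two randomized plates of 48, each with three aliquots of one pooled extract and a blank. Budget two days for extraction and two for the plates.

The instrument becomes the bottleneck, at seven to eight days with a pooled injection every ten runs. A 45-minute gradient should suffice for H3K27me3 alone, but keep 90 for the smaller marks and let the autosampler work the weekend.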